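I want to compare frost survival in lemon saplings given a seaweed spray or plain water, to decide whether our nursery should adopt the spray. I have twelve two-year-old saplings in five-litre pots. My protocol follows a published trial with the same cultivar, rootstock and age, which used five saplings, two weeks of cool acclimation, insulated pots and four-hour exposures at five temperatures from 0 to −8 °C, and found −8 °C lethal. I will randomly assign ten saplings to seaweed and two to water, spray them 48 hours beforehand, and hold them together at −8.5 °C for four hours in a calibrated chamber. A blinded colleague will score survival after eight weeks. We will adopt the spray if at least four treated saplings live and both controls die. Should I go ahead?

Our result will be a count of living trees at eight weeks, which should allow time to distinguish leaf loss from death, and blinding protects that judgment. Chamber error is a small concern because the chamber is calibrated and the randomized trees share one run. Frozen roots or missing acclimation could kill everything, but following the published insulation and acclimation steps covers both.

To credit survivors to seaweed, though, we need to know that they would otherwise have died. With only two controls, that rests largely on −8 °C being reliably lethal. Five saplings across five temperatures suggests just one tree at −8 °C, or else the same few trees frozen repeatedly. Neither establishes a dependable death rate for a single exposure. If 40% of such trees normally survive, one tested tree would still die more often than not, and going half a degree colder does not guarantee that the remainder would.

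Suppose, then, that the spray does nothing and survival is 40% in both groups. Both controls die with probability 0.6 squared, or 36%, and at least four of ten treated trees live about 62% of the time. Multiplying these, we would adopt a useless spray about 22% of the time. Seen another way, if exactly four of the twelve trees were going to survive regardless, randomization would put all four in the treated group 42% of the time.

With six trees in each group, that last figure falls to 3%. Requiring at least four more survivors under seaweed than under water would keep false adoption to about 2% or less, whatever the untreated survival rate. We would reliably detect only a large benefit, but that is the limit of twelve trees.

The ten-to-two split carries a real risk of rewarding luck, so we should change it before spraying. Let us randomize six saplings to each treatment, keep the exposure as planned, and adopt the spray only if it yields at least four extra survivors.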